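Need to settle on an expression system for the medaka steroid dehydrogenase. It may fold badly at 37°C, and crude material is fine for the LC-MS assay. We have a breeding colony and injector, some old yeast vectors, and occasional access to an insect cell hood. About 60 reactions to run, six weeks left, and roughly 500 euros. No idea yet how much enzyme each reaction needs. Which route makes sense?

I would start with medaka eggs, since they are cheap, grow at 26 to 28°C and can give you an answer within days of having a construct.

Inject 2 to 4 nl of a Ds ef1αA plasmid at 10 ng/µl with 100 ng/µl Ac mRNA into the yolk of one-cell eggs. With this promoter, yolk injection usually yields more than cell injection, but compare both for your enzyme. Capped mRNA, about 1 nl at 100 ng/µl, is a weaker fallback. Harvest whole eggs at 24 h, before activity falls. Assay homogenate equivalent to 1, 5 and 20 eggs with the appropriate cofactor, keeping the membranes because many of these enzymes are membrane bound. Include uninjected controls, as eggs can metabolise steroids.

If ten eggs or fewer per reaction suffice, make one pool and freeze aliquots. Clone into yeast in parallel, and switch by week two, inducing at 20 to 25°C, if signal is weak or background high.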